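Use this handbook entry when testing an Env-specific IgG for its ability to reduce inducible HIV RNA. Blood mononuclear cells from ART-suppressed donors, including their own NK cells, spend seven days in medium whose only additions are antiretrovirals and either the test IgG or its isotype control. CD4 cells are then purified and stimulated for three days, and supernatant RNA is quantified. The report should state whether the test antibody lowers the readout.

When the first week includes a PKC agonist, that exposure alone can lower the later response in some donors and hide an antibody's effect. Such experiments need vehicle and agonist-only arms for each donor. Here the first week contains no stimulating drug, and the cells meet their first stimulus after purification. The ordinary comparison with the isotype control is therefore the right one.

1. Divide each donor's cells into replicate test and isotype cultures at the same antibody concentration. Reservoirs differ widely between people, so each donor must serve as their own reference.
2. Maintain antiretrovirals throughout. This keeps new rounds of infection from contributing to the signal.
3. Purify CD4 cells on day seven, and plate equal viable numbers from both arms. Unequal input could otherwise pass for an antibody effect.
4. Stimulate all wells identically for three days, and assay each donor's supernatants in one run. This keeps handling and assay drift out of the comparison.
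5. Confirm that the isotype wells lie well above the quantification limit. A signal already near the floor cannot reveal a reduction.
6. Calculate 100 × (1 − test/isotype) from replicate medians, and compare the wells with a rank test. Inducible cells are rare, so an occasional high well can dominate a mean.
7. Report every donor alongside the overall estimate and its uncertainty. No grouping by pretreatment response is needed, because no agonist was given.

Read a null result with adequate signal as no detectable reduction under these conditions. Keep the claim to those conditions, since resting infected cells may display little Env for an antibody to recognize, and proviruses that first activate during the final stimulation still contribute RNA. Describe a positive result as lower inducible RNA, because showing that infected cells died requires separate evidence.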